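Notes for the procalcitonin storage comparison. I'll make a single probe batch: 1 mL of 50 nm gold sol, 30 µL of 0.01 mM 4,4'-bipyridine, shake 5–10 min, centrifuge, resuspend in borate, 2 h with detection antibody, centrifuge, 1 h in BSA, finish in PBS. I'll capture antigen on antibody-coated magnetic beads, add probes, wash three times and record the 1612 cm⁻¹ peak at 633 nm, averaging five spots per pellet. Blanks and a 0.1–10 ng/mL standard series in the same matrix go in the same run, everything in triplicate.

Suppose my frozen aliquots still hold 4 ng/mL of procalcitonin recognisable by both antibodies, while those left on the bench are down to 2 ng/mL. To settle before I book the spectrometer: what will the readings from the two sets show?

The frozen aliquots will give a stronger 1612 cm⁻¹ peak than the bench aliquots. Against the standard curve, they should read about 4 and 2 ng/mL respectively, so the bench set will show roughly 50% recovery relative to the frozen set.

Each captured procalcitonin molecule offers a site for a labelled probe, so more antigen leaves more gold and bipyridine in the washed pellet. Both concentrations lie inside the 0.1–10 ng/mL series. The raw peak heights need not differ by exactly twofold, because there is some background and the response may flatten as concentration rises. I'll therefore convert the peaks to concentrations before taking the ratio.

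Could the antibody displace some bipyridine or alter its enhancement during coating? It could change the brightness of the probes, but that happens once, in a single batch, before they meet any sample. Standards, frozen aliquots and bench aliquots all receive the same finished probes, so any dimming is already built into the calibration. To change the answer, the loss would have to be so severe that a few ng/mL disappeared into the blank. That is unlikely, since bipyridine binds gold through a ring nitrogen, goes on first and scatters strongly there, while the protein can adsorb to the remaining surface.

Averaging five spots will reduce the variation from uneven pellets, and a twofold concentration difference should stand well clear of ordinary triplicate scatter, which I'd put at roughly 10–20%. Matching the matrix makes the standards applicable to both sets.

I'll book the spectrometer with the protocol as written and report each set's mean concentration and standard deviation, along with the percentage of immunoreactive procalcitonin retained on the bench.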